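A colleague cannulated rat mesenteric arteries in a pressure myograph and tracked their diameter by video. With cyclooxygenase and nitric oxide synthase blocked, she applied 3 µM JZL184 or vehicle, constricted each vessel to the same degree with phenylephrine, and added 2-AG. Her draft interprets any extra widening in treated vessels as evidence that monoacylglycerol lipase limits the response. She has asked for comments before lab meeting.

A quick reading would credit preserved 2-AG with widening that JZL184 may have caused itself. Above roughly 300 nM, this inhibitor can relax rat mesenteric arteries, and she used ten times that. Recording diameter does not separate the two effects, and matching the starting constriction with phenylephrine can conceal the problem.

She should repeat the work with 300 nM JZL184, applied for 40 minutes before 2-AG. The drug binds covalently, so a low concentration gains effect as it incubates. Separate vessels given 30 nM MAFP for the same period would provide a second, less selective test.

First, however, she needs constricted vessels exposed only to inhibitor or vehicle, recorded for the length of an entire curve. Evidence for the exact threshold is slight, and pressurised vessels may differ. If the inhibitor widens them more than vehicle does, she should use less. If diameter holds but the 2-AG response is unchanged, she should extend the incubation or confirm enzyme inhibition before considering a higher concentration.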